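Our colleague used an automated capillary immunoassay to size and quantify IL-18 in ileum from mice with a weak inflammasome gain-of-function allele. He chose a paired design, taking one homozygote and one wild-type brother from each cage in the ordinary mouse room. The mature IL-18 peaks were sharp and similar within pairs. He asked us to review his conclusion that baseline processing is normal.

Repeat the comparison in germ-free littermates, running conventionally housed pairs beside them. Gut bacteria raise IL-18 in both brothers enough to obscure a weak allele, and neither pairing nor sharper peaks removes that signal. In sterile animals, the wild-type mature peak should nearly vanish, whereas a mutation-driven peak can persist. Test whether the mutant-minus-wild-type gap widens without microbes. The precedent is only one line, so confirm the wild-type drop in your own samples. Until then, the matching peaks leave the question open.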